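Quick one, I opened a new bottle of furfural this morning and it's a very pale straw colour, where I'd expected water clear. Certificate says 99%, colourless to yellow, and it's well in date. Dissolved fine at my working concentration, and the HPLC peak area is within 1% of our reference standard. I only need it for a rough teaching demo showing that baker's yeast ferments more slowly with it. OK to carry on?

Yes, carry on. Pale straw is normal for furfural and within your certificate's specification. Tiny amounts of oxidation products are enough to tint it, and your HPLC result confirms that the strength is right, so there's no need to distil or replace it.

For the demo, about 2 g/l (roughly 1.7 ml per litre) is a reasonable starting point if you haven't already tested your concentration. Compare gas production with an untreated control over the first 30 to 60 minutes, because yeast converts furfural to the less toxic alcohol and can catch up. A heavy dose of yeast will shrink the difference.

Dispense the neat liquid in a fume hood with gloves and eye protection, and give students only the diluted solution. Keep the bottle tightly capped, cool and dark, and expect it to darken gradually now that it's open.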